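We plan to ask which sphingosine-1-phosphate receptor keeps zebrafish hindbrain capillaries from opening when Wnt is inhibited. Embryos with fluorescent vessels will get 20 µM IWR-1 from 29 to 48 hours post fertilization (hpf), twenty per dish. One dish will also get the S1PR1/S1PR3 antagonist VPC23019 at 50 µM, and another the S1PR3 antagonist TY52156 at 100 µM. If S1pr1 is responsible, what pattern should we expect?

Your comparison depends on target names that were assigned in other animals. Selectivity belongs to a drug, a set of receptors and an exposure together, so it can shift when the binding sites differ or the compound must first get into a whole organism.

Here the names come from mammals, and they predict that only VPC23019 will restore lumens. Expect both drugs to do so. Read by the catalogue, that would point to their shared target, S1PR3, and you would drop a correct hypothesis.

In zebrafish, 100 µM TY52156 acts selectively on S1pr1, while 50 µM VPC23019 appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. These assignments rest on limited phenotypic evidence, and the reason for the mismatch is untested, so establish the targets in your own embryos. Inject each receptor's mRNA separately at the one-cell stage, starting with 150–300 pg for s1pr1, 20 pg for s1pr2 and 300 pg for s1pr3a or s1pr5a. Give drug or vehicle from 5.5 to 24 hpf, and count affected embryos. Test your hypothesis with the drug and dose that rescue only s1pr1 overexpression.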